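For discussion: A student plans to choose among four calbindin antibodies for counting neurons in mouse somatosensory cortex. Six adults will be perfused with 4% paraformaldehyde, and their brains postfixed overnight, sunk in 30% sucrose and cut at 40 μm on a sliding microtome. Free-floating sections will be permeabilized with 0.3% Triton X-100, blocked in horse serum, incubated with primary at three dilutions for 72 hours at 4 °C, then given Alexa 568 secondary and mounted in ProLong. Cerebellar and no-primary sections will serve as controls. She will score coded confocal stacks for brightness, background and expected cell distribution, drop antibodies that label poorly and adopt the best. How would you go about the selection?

For counting, an antibody has to label cells throughout the section, so I would consider penetration first. A floating 40 μm section requires only 20 μm of travel from either face. Even at a rough diffusion coefficient of one square micrometre per second, that takes minutes. Binding to antigen slows the advance considerably, but 72 hours with Triton leaves a generous margin, and confocal stacks would reveal a dim centre.

Antibody supply is a closer contest. Half a millilitre at one microgram per millilitre contains roughly three picomoles, which calbindin-rich Purkinje cells could deplete at the weakest dilution. However, the cerebellum serves only as a positive control, cortex contains much less antigen, and three dilutions should show whether labelling is limited by supply. Likewise, bright Purkinje cells could flatter an insensitive antibody, but scoring the cortical distribution guards against that.

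Fixation might mask one antibody's epitope and make a good reagent look poor. That would matter if she were judging the antibodies for all uses, but she needs one that works in this preparation, and overnight postfixation is ordinary for calbindin. Cross-reaction with calretinin is also possible and would escape the no-primary control. Her tissues offer a useful check, though. Calbindin should mark Purkinje cells, scattered strongly stained cortical interneurons and a paler band of upper-layer pyramidal cells, whereas substantial calretinin recognition would add labelling in the cerebellar granular layer.

I would go ahead as planned and adopt the antibody and dilution that score best on her criteria. I am fairly confident that the risk of choosing a misleading antibody is low, because the plausible failures would be visible in the images she is already collecting.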